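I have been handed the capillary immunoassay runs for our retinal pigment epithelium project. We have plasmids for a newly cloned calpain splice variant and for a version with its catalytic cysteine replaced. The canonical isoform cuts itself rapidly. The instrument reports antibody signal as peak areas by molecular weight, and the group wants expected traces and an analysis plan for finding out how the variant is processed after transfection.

My first impulse is to sketch fragment peaks for the wild type and one tall, intact peak for the mutant. But what does the substitution remove? It stops the enzyme from cutting. The protein keeps its cleavage sites, and these cells have proteases of their own. Splicing may also have slowed self-cleavage, leaving little for the mutation to abolish.

Calpain-3 is my warning. Its inactive muscle isoform accumulates largely intact, yet in melanoma cells its hMp84 variant gives plenty of full-length protein and similar fragments with or without the mutation, although essentially only the wild type does harm. That evidence is qualitative, and cutting by other enzymes is inferred, so I need to test my own case.

First, I will look for an inactive-mutant comparison of this variant in these cells. Someone calling a fragment autolytic is not enough.

Second, if there is none, I will sketch two outcomes. One has a mostly intact mutant, and the other has nearly overlapping traces.

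Third, I will transfect empty vector, wild type and mutant together and harvest at 24, 48 and 72 hours. I will collect floating and attached cells separately, since detachment could carry away the cells expressing active enzyme.

Fourth, using peak areas within the linear range, I will calculate cleaved fraction = fragment area / (fragment area + full-length area). Fragments that disappear in the mutant depend on the construct's activity. An unchanged fraction points to other proteases, and a partial fall suggests both routes.

Finally, I will lyse parallel samples directly in an instrument-compatible denaturing buffer to exclude cutting during extraction, and I will test activity separately by substrate cleavage. Matching traces would not show that the mutation failed, and fragment peaks alone would not show activation.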